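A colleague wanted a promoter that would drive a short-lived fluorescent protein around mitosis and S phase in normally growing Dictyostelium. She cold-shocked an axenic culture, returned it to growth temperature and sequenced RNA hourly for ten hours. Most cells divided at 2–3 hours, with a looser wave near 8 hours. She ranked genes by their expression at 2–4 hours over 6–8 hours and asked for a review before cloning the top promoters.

Rerank before cloning, because these promoters may light up growing G2 cells. The first division is tightly synchronized but poorly reproduces the normal M/S program, and growth transcripts are already peaking at 3 hours. M/S transcripts rise ahead of visible division, so your baseline contains much of the signal you want. Choose genes that peak at 5–7 hours, on the way to the second division, and significantly exceed their 3-hour level. The evidence for these hours is limited, so check candidates against a PCNA reporter in unchilled cells.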